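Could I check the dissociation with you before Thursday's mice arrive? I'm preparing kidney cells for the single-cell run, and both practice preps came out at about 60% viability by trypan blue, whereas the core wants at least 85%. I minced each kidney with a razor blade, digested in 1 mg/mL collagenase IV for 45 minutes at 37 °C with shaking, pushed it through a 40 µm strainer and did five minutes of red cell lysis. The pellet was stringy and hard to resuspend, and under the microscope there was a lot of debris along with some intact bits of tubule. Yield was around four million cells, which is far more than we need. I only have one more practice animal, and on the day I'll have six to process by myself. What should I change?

My best bet is that the long, warm digest and forced straining are killing tubule cells, whose released DNA makes the pellet stringy.

Keep the collagenase, add 100 µg/mL DNase I in HBSS with calcium and magnesium, and digest for 20 to 25 minutes, pipetting gently with wide-bore tips. Quench with cold 10% serum, rinse through 70 and 40 µm strainers without pushing, and discard leftover fragments, since you have yield to spare. Spin at 300 g for five minutes and shorten lysis to one minute.

Use the practice animal's second kidney to try cold-active Bacillus licheniformis protease, if available, or a 15-minute digest. Recount after an hour on ice to mimic Thursday's wait.

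On the day, process two batches of three, mixing experimental groups, with a magnetic dead cell removal kit as backup.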